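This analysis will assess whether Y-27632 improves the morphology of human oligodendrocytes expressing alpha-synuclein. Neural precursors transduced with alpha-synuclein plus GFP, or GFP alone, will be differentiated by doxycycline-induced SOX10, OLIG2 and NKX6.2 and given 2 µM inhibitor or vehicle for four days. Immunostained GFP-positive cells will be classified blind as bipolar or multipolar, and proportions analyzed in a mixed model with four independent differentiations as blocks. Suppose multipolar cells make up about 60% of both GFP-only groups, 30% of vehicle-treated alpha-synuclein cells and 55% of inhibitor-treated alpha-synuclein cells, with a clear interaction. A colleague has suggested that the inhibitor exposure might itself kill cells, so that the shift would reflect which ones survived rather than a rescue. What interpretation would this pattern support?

The inhibitor concentration, 2 µM, is well below the 10 µM routinely used to improve survival of human stem cells and neural precursors, so substantial killing is unlikely. It would also have to be remarkably selective. To raise the multipolar share from 30% to 55% through death alone, the drug would need to remove roughly two thirds of the bipolar cells, or about 45% of the whole population, while sparing every multipolar cell. The GFP-only cultures contain about 40% bipolar cells and show no shift, so the killing would also have to be confined to cells expressing alpha-synuclein. Nothing here suggests that, whereas ROCK inhibition is expected to relax actomyosin tension and favour process outgrowth.

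We will therefore read this pattern as a substantial rescue of morphology. Alpha-synuclein lowers the multipolar fraction by about 30 percentage points, and Y-27632 restores about 25 of them. The interaction, with blind scoring across four differentiations, supports the conclusion that the inhibitor counteracts the alpha-synuclein defect while leaving control morphology essentially unchanged.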